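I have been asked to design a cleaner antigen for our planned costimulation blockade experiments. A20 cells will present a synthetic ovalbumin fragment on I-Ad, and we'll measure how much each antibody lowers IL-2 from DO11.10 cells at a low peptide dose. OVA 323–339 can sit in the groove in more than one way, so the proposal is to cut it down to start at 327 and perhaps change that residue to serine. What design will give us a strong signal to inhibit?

What I need here is sensitivity. Nothing in this experiment requires a single binding register, so I shouldn't sacrifice signal to get one.

DO11.10 reads the core at 329–337, making 327 the P-2 position. Cutting there weakens the peptide around sevenfold and takes a third off the maximum, before I add any antibody. Cutting at 328 leaves almost no response. A start at 325, or P-4, loses nothing, although the 327–335 register survives whole.

The serine idea is no help either. Valine 327 anchors that other register, yet swapping it for serine roughly halves the potency of the glycine-extended peptide. I can't conclude that the second register cooperates, because the same swap alters the flank of the epitope I want. Its role remains open.

Glycine extension itself is only a partial rescue, so I want the real residues at 325 and 326. I'll leave the core anchors alone too, since attempts to strengthen them can slash IL-2.

My specification is unmodified ovalbumin residues 325 through 337, ending in an amide.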